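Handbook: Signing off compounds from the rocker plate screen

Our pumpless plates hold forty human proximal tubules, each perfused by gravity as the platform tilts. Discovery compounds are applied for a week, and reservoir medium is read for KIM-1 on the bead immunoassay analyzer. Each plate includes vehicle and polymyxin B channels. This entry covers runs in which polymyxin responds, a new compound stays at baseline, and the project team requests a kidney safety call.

Dying tubule cells do not always shed KIM-1. Readings can remain at baseline tenfold above a cell-killing concentration, however well polymyxin responds.

1. Stain treated and control channels with calcein AM, ethidium homodimer-1 and Hoechst 33342, because this reveals death independently of shedding.
2. Compare 100 × (nuclei − dead cells) / nuclei against vehicle at each dose. Lower viability establishes injury.
3. Quantify compound and metabolites in dosing medium, spent medium and lysates by LC–MS/MS, because plates can bind compounds.
4. Sign off only with preserved viability and verified exposure. Missing either measurement leaves a flat result inconclusive.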